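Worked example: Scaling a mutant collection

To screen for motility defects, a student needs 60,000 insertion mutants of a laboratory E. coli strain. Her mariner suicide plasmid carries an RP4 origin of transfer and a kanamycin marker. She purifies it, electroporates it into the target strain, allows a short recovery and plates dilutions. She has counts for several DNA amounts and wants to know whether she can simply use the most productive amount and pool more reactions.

The plasmid enters as purified DNA, so these cells never meet a donor. Its RP4 origin would matter in a mating, where excess donors can repeatedly engage and kill recipients that lack entry exclusion. In that setting, expressing trbK from the delivered DNA can preserve yield. An origin of transfer alone builds no mating machinery, however, and trbK offers no protection against an electrical pulse. The student can keep her vector and scale up as proposed.

She should calculate mutants per reaction by multiplying the colony count by the dilution factor and by the ratio of recovery volume to plated volume. Dividing 60,000 by this yield and rounding up gives the number of electroporations, to which a few spares should be added.

The DNA should be low in salt to prevent arcing, and the competent cells should be prepared as in the pilot. Recovery should remain brief so that cell division does not inflate counts with siblings. After selection, she can pool the colonies and sequence transposon junctions to verify the number of distinct insertions.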